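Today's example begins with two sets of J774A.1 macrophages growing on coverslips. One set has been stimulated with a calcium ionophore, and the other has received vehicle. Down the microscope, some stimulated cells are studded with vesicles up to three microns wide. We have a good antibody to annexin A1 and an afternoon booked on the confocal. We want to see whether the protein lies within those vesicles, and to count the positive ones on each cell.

Most of you would reach for 0.1% Triton X-100, and your cells would look fine. But their vesicles remain delicate after fixation, probably because lipids fix poorly. A mixture of only 0.01% SDS and 0.004% Triton can pull them away, leaving pits behind. We need roughly 170 times less Triton than you were about to use.

First, fix with 4% paraformaldehyde in PBS for 45 minutes at 37 °C. Rinse gently, and count vesicles per cell in transmitted light. Keep that number.

Now comes the step that decides the experiment. Into 9.79 mL of PBS, put 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. You have made 0.0015% SDS and 0.0006% Triton. Leave it on for eight minutes at room temperature, then wash a single time with PBS. Don't shake the dish or pipette onto the cells.

Block in 5% serum, and give the primary and secondary antibodies an hour each, with no detergent in these solutions or their washes. Add DAPI, take z-stacks, and count vesicles larger than half a micron, rejecting any containing nuclear fragments. Treat both sets alike. Cells don't secrete in unison, so also report what fraction bear vesicles.

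Have you kept them all? No, you may well have lost half. Repeat the transmitted-light count and divide by the earlier one to estimate retention. Your stained count is a floor.

These amounts come from approximate observations with one marker in one line, so include no-detergent and isotype controls, and choose the lowest concentration giving internal signal above both. If staining is faint, go up in small steps, staying well short of the sevenfold increase that detaches vesicles. If vesicles are scarce, suspect stripping first. You can look for the pits by scanning electron microscopy, alongside a coverslip you have stripped on purpose.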